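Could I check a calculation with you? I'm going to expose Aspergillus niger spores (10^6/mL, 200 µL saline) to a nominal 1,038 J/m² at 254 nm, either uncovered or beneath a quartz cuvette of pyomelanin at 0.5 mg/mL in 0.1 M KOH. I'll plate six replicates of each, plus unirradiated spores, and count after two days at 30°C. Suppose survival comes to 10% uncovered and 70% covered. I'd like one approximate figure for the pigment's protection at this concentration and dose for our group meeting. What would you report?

A dormant A. niger spore in saline has no nutrients to trigger germination, so it should remain dormant through the waiting, exposure and transfer. It accumulates DNA damage under the lamp, then swells and attempts repair on the agar. Any settling or repair under room light should be similar in both groups if they are handled alike. The spore never touches the KOH or the pigment, so it experiences the cover only as a reduction in ultraviolet dose.

Some of that reduction could come from the cuvette and solvent. However, quartz transmits well at 254 nm, and hydroxide absorbs appreciably only at much shorter wavelengths. Reflection and other small losses should remove roughly 10% of the light. Assuming approximately exponential killing, this would raise survival from 10% to about 13%. Reaching 70% would require removal of roughly 85% of the dose, or somewhat less if the survival curve has a shoulder. Clean quartz and dilute KOH cannot plausibly do that, whereas pyomelanin absorbs strongly at this wavelength. A KOH-only cuvette would refine the estimate without changing the interpretation.

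The figure to report is about sevenfold higher survival beneath the pyomelanin filter, 70% versus 10%, at 0.5 mg/mL and a nominal 1,038 J/m². State the cuvette path length and that the comparison is with uncovered spores. Nearly all of this protection can reasonably be credited to the pigment.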